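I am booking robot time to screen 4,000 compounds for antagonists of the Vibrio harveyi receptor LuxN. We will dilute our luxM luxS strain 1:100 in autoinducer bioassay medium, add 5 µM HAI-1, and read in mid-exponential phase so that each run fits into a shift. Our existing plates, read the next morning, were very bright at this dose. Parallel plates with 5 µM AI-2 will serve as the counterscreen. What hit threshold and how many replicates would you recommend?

Before choosing a threshold, establish that there will be light to inhibit. At your new read time, expect HAI-1 alone to give roughly a thousandth of the counterscreen's light.

Empty receptors keep phosphorylating the common relay, and even occupied LuxN is only partly inhibited, so LuxR stays low. Your strain also retains CqsA, whose product, CAI-1, builds up around stationary phase. Your bright morning plates may therefore have contained two signals, while the shorter assay will effectively have one.

1. Run a pilot at the intended read time. Cross D-HAI-1 with AI-2, each at 0, 0.1, 0.25, 1, 5 and 25 µM. Avoid L-HAI-1, which is essentially inactive.
2. Convert readings to R, the blank-corrected light divided by optical density. Find mixtures where R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle).
3. Look first at 0.1 µM HAI-1 with 0.1–0.25 µM AI-2, where HAI-1 can roughly double the light. Extra HAI-1 is unlikely to help, and AI-2 levels off above about 5 µM.
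4. Use that mixture as the high control and the same AI-2 dose alone as the low control and counterscreen. Cancelling HAI-1's contribution will only halve the light, so demanding a larger drop would discard real hits.
5. Calculate Z′ = 1 − 3(SD high + SD low)/(mean high − mean low). If it reaches about 0.5, screen in duplicate and retest compounds that remove half the control difference while sparing growth and the counterscreen.
6. If the window is too narrow, validate the overnight format instead, remembering that its hits could act on CAI-1 signalling.

Results differ between laboratories, and the CAI-1 explanation is unproven. Read your pilot both early and late, and test HAI-1 in a triple synthase mutant with and without a CAI-1 source. Book the robot once you have measured a usable window.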